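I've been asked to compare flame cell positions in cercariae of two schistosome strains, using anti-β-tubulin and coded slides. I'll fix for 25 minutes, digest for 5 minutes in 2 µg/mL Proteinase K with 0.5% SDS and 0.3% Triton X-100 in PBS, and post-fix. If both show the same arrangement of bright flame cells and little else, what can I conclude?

Seeing what I expect is the standard objection, but the slides are coded. The otherwise empty picture deserves more thought, because a treatment that lets antibodies in can also erase their targets, making specimens look falsely alike. That requires a target that succumbs. Cercarial nerves qualify, as this digestion often abolishes their tubulin labeling, probably by destroying epitopes. Flame cells stay bright under exactly these conditions, which are the recommended way to label them selectively.

I could therefore conclude that the strains don't detectably differ in flame cell arrangement. I'd make no claim about nerves, for which I'd use anti-synapsin after 2 hours in 4% formaldehyde and 20 minutes in 1% SDS in PBS, with no protease. For this job I'll keep the 5-minute digestion, post-fix for 10 minutes in 4% formaldehyde, and stain as planned.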